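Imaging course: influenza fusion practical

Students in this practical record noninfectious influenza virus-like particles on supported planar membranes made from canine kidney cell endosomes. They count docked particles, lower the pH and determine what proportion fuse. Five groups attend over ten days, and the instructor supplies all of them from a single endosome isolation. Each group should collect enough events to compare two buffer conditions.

The ten-day wait matters because the stored vesicles must still spread into a working bilayer for the last group.

1. Refrigerate the stock at 4 °C and label it "Do not freeze." Storage at −80 °C can produce malformed membranes that capture particles normally yet permit no fusion, so students would wrongly blame their buffers.
2. Rehearse before the course. The guidance of two weeks' use, with about a quarter of fusion lost, comes from limited experience with Lassa pseudovirions. Measure fresh and ten-day-old material to see whether it holds for these particles and cells.
3. Form new membranes for each class, because the shelf life of finished membranes is unknown.
4. Check smoothness and measure fused divided by docked in standard buffer, first after isolation and then at every class. Docking cannot certify a membrane.
5. Have students compare conditions within their own session, so that aging is not read as a buffer effect.
6. Count a third more particles if control efficiency drops by a quarter, to maintain event numbers. Isolate again after much larger losses.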